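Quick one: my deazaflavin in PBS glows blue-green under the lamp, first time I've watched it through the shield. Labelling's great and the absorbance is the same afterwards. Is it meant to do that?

Yes, that's normal fluorescence. Deazaflavins are strongly fluorescent, typically blue to blue-green depending on their substituents. An orange or amber shield also removes much of the blue, so the glow can look greener than it really is.

Some of the excited molecules always give their energy back as light while others go on to do the chemistry, so a bright glow is quite compatible with good catalysis. With strong labelling and unchanged absorbance afterwards, there is no sign of a problem, and you can carry on as you are.

The glow even makes a handy check through the shield. If a sample ever looks much dimmer than usual or fades during a run, check the lamp and take another absorbance spectrum.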